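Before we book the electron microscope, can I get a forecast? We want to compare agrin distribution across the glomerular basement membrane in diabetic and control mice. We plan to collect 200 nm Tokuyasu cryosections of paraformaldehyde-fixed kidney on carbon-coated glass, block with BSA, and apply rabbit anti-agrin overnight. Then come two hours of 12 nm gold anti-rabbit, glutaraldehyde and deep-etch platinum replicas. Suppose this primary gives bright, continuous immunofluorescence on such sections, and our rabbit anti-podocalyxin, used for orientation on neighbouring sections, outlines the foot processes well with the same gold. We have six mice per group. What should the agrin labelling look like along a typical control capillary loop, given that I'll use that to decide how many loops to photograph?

Your bright, continuous immunofluorescence says that agrin survives fixation and that the primary recognises it. But fluorescence sums signal from whatever depth the antibodies reach in the 200 nm section. The replica will show only where a much bulkier 12 nm gold conjugate could arrive, bind and stay through washing.

That difference matters in the basement membrane. It is a dense, crosslinked mesh of collagen IV, laminin and proteoglycans, and a gold particle coated in antibody is likely to reach little beyond its cut face. Overnight primary may decorate plenty of buried agrin that the gold never meets. Podocalyxin shows that your conjugate works and is visible after shadowing, but it is abundant on membranes facing the open urinary space, so it says little about access to matrix.

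Other explanations for missing or misleading particles worry me less. Glutaraldehyde comes after labelling, so it cannot mask the epitope beforehand. Platinum grain should not hide or mimic 12 nm gold, given your podocalyxin images. Mouse immunoglobulin trapped in the membrane should contribute little with a properly specific anti-rabbit secondary.

Sectioning does expose some agrin, so I would not predict a blank. However, those sites occupy a narrow ribbon, and only a fraction will capture gold. Chance alone will then leave gaps, and a single loop will give a poor profile across the membrane's width. Diabetic matrix could also differ in accessibility, so fewer particles there need not mean less agrin.

I expect a typical control loop to show sparse, scattered gold over the basement membrane, with single particles, occasional small clusters and bare stretches, well short of a continuous line. Plan to pool particle positions over many loops, provisionally thirty per mouse, keeping the mouse as your replicate. Before the main booking, count gold per micrometre on one control replica and adjust that number to yield a few hundred particles per animal. I am fairly confident of the patchiness, and much less sure of the actual density.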